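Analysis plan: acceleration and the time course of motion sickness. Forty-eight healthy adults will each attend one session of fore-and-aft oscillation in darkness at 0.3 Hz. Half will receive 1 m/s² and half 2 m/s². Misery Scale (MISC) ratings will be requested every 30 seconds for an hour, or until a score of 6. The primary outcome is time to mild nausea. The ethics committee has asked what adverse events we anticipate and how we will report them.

We must first decide whether vomiting is acceptable, because stopping at 6 will not reliably prevent it. The scores from 6 to 10 give an order of symptoms with no assured time between them. Roughly a quarter of people exposed repeatedly may retch or vomit within 30 seconds of reaching mild nausea. Since our outcome requires nausea, we will declare vomiting an expected event.

If the committee finds this unacceptable, we will redefine the outcome and stop at the first score of at least 5, or at least 4 if prevention takes priority. These alternatives are untested and carry no guarantee.

Anticipated cases equal participants multiplied by risk. A single-session range of 6–25% gives about 3 to 12 cases among 48 people. Consent wording, supplies and cleaning time will assume 12. We expect about two thirds of the lower-acceleration group and nearly all of the higher group to reach the threshold.

Participants will announce changes without waiting to be asked. Neither a plateau nor a prediction will justify extra exposure. Standard models with fast and slow accumulation pathways settle by construction, so they cannot anticipate abrupt worsening.

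For each participant, we will fit MISC = a·t^b, where t is exposure time. An exponent above 1 will mark an accelerating response, for which those models are least reliable. Smaller exponents will not be read as evidence of safety.

Steadily rising responses will also be summarised as final MISC divided by minutes exposed. Model fits through MISC 3 will serve as a provisional index of susceptibility, while fits reaching only 2 will not be used.

Our planning figures rest on limited evidence from a young, mostly male and rather susceptible population, so a pilot will come first. Recording will continue after motion ends, since cutting it at 6 would erase the events of concern. We will report cases per person and per session, and lower the threshold if necessary. If none occurs among n people, we will state an upper risk bound of about 3/n.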